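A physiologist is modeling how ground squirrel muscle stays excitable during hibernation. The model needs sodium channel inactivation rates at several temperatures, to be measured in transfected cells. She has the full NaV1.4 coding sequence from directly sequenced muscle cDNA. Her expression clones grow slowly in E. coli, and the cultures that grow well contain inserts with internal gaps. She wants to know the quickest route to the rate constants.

Most people would first order a standard codon-optimized gene. To see why that may fail, consider how a plasmid preparation arises.

Suppose an insert burdens its host, perhaps through cryptic promoters, and occasionally suffers deletions. If cells with deletions gain a growth factor w per generation, their ratio to intact cells rises roughly as w raised to the number of generations. Rare accidents can thus dominate a culture.

In this picture, the trouble lies in unidentified nucleotide features. An expression optimizer can preserve them or create others. But any given feature becomes less likely to survive as more bases change, and the kinetic measurements require only the same protein.

It follows that she should minimize identity, defined as matching bases divided by coding length, while holding translation fixed. She picks the most distant synonym for every codon, removes repeats, promoter-like motifs, GC extremes and rare-codon stretches, and orders exactly that design.

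The mechanism is unproven and the necessary divergence is unknown. She should therefore sequence regrown plasmid completely before collecting rates for her model.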